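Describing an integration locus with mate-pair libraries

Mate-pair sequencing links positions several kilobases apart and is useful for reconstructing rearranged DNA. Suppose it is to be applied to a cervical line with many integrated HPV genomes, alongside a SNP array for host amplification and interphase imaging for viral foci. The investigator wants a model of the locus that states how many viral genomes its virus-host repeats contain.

Copy totals count viral DNA regardless of arrangement, whereas restriction fragment lengths depend on what adjoins each copy. An enzyme cutting once in the virus releases junction fragments from alternating virus-host repeats, but genome-length fragments from head-to-tail repeats or episomes.

This matters because one dominant breakpoint pair, one prominent focus and matching viral and host amplification can all accompany an unnoticed virus-only array. Such coexistence occurs in HPV16 subclones of W12, and a different library design does not exclude it in another line.

Begin with fiber-FISH, using viral and flanking probes on counterstained DNA. Examine every virus-positive fiber, flanked or not. Spaced signals identify alternating arrays, and long continuous signals identify virus-only arrays. Their frequencies do not measure copy shares.

For those, run a Southern blot of the sequenced passage with a full-length viral probe and diluted viral standard. Include a non-cutter digest for episomes and a separate single-cutter digest whose junction bands resolve from genome length. Divide junction signal by total signal in that lane, multiply by viral copies per cell, and enter this approximate culture average in the model.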